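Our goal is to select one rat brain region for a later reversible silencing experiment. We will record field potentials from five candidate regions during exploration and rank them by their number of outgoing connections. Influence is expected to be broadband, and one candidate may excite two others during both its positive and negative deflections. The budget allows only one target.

Before ranking, we will compute partial mutual information on mixed embedding (PMIME), count nonzero outgoing scores, and compare with partial directed coherence (PDC). The expected responses could be quadratic. Two such links from one driver give surrogate-tested PDC many false edges in a five-channel simulation, while PMIME stays broadly accurate. False edges here could select the wrong region.

Because evidence differs across labs, we will test both on known networks resembling our recordings, with and without quadratic links. We will choose the target using a method that recovers those networks, and postpone silencing if neither does.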